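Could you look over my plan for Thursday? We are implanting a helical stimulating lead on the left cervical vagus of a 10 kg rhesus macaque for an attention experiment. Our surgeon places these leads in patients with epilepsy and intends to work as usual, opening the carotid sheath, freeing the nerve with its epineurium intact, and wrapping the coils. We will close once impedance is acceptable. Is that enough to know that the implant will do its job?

Your patient is a rhesus, whose sympathetic trunk usually adjoins the vagus and sometimes merges with it. The human technique can enclose both despite normal impedance.

Trace the trunk under magnification and separate it before wrapping, delicately opening any shared epineurium while sparing the fascicles. Under propofol, with spontaneous breathing, deliver 30-second biphasic trains (30 Hz, 100 µs per phase), increasing from 0.2 mA with rests of at least 30 seconds. Expect breathing to slow reproducibly by over 20% near 1 mA, with little cardiac change. Tachycardia suggests sympathetic capture, although evidence is thin, so inspect, reseat, and retest.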